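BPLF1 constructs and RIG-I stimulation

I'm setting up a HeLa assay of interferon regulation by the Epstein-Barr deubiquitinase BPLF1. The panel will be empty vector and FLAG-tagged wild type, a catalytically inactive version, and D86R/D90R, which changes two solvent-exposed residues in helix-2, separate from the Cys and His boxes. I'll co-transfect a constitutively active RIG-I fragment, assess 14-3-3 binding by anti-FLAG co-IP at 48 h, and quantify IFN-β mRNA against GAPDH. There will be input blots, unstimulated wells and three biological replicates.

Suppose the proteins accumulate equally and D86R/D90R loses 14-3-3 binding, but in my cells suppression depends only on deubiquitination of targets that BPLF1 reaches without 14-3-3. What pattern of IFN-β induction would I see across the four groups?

If suppression needs only catalysis on targets reached without 14-3-3, I need to ask which constructs remain active enzymes. Wild type does, the catalytic mutant does not, and D86R/D90R should.

I do wonder whether two charge reversals, a net change of four units, could damage the fold. But these residues face solvent and lie outside the catalytic boxes, arginine suits a helix, and equal accumulation argues against gross instability. With overexpression for 48 hours, I would guess that activity must fall severalfold to relieve suppression substantially, which seems unlikely here.

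Could stimulation outrun the inhibitor? Both proteins should appear within roughly 6 to 12 hours, mostly in the same cells. IFN-β mRNA turns over within hours, so an early burst would have faded by harvest. If roughly a tenth of stimulated cells missed BPLF1, they would leave about a tenth of the control signal without changing the ranking.

I therefore expect strong IFN-β induction with empty vector and catalytically inactive BPLF1, and similarly reduced induction with wild type and D86R/D90R, with unstimulated wells near baseline. D86R/D90R would lose 14-3-3 in the co-IP yet still suppress like wild type.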